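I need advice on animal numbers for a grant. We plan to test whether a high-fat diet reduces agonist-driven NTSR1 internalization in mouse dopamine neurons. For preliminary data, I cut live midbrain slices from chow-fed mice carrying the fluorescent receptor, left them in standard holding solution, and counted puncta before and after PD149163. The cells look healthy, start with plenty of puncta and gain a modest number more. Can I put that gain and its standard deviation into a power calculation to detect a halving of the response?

Remeasure the gain before you size the study around it. Slicing probably releases neurotensin, which can send NTSR1 inward while the tissue sits in plain solution. Your modest gain may be just the remainder of the response. If diet changes peptide release, it could also masquerade as a change in trafficking.

Collect fresh preliminary data with the receptors reversibly blocked until imaging.

1. Make 250 μm slices at 4 °C in a carbogenated mixture of (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂.
2. Warm them in the same mixture for 30 minutes at 33 °C, then store at room temperature. **Keep 1 μM SR48692 in the bath throughout storage.** You can reasonably start it during warming.
3. Image in antagonist-free, carbogenated ACSF at 31–34 °C, containing (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
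4. Take a starting stack, deliver 10 μM PD149163, and reimage at 15, 30, 45 and 60 minutes. Carryover does not prevent a clear response at this dose. Subtract each slice's starting count of vesicle-sized puncta.
5. Confirm that unstimulated and continuously blocked slices stay level or decline slightly. Treated slices should diverge within 15–30 minutes. Wash longer if they lag despite good surface labeling.
6. Between slices, clean antagonist-exposed equipment with 70% ethanol, then water, and swap out agonist-exposed parts.

Stimulate some conventionally held slices too, since the improvement has never been quantified and no correction factor exists for your old counts.

Now average the gains per mouse. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/Δ)² mice per diet, where SD is the between-mouse standard deviation and Δ is half the new mean gain. Base the aim on this high-dose response, because residual blocker could bias low-dose or onset measurements.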